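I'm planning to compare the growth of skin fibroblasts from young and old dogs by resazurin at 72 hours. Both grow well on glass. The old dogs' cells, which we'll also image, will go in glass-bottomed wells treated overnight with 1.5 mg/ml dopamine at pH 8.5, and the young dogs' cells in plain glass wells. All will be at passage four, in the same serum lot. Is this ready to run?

Not yet, because only one group gets an adhesive layer, on a material that both already accept. A treatment chosen to hold cells down can also change how quickly they multiply, and after several days that can outweigh any gain at seeding.

Your old dogs' cells carry that extra variable. If it slows them, you will blame age for something the well did.

A substantial polydopamine coating can lift viability signal for roughly 12 hours, then leave it below the uncoated control over 24–72 hours. Cells touching it divide more slowly, although each remains normally active. Nobody knows why, and reports are mixed, so for canine cells treat this as a suspicion.

Put both ages on plain glass for the growth comparison. If you need the coating, first split one culture between coated and plain wells, read at 6, 24, 48 and 72 hours with cell-free blanks, and measure DNA. Look for an early lead that reverses while signal per cell stays level.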